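Can a result recur in every animal and still be an artefact? A genetic line that lights up fly neurons can apparently stunt their branches, possibly by harming the cells. Each additional brain repeats the error, and it takes an independent line or electron microscopy to establish the normal shape.

Likewise, a slow calcium sensor, strongly expressed in the mouse dentate gyrus, makes the neurons it monitors more excitable. Comparing one sensor-bearing group with another leaves that shared change hidden. In both cases, nobody has seen the system free of the tool's influence.

**Exercise**

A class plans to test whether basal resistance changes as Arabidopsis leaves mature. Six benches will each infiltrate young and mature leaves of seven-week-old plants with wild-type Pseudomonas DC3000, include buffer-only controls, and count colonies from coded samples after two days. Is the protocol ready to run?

**Solution**

Every leaf that yields a count has met the same active agent. The strain corresponds to the fly line or sensor, and the six benches to the extra brains. Buffer controls cannot help, since they contain no bacteria to count. The direction of error comes from the bacterium's biology: its coronatine probably suppresses salicylic acid defences, pulling the ages together. All six benches could wrongly agree that maturity does nothing.

The protocol needs a second strain. Young leaves can permit more growth of a coronatine-deficient mutant even when wild-type populations are indistinguishable. Because the evidence across labs is mixed, the class should test this. Have every bench infiltrate both strains, in separate leaves, at OD600 0.0002 in 10 mM MgCl₂. Check that starting counts agree, then compare the age gaps at 48 hours, giving priority to the mutant's.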